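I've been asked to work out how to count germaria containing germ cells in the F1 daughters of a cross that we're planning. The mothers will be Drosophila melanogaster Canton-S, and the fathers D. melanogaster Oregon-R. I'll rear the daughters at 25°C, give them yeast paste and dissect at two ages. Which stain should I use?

Two parental genomes and one marker make me pause. A selective detector undercounts when some of its target takes a form that it can't recognize. That is the trouble in melanogaster–simulans hybrids: the DSHB rat monoclonal anti-Vasa misses simulans Vasa, the only kind detectable from the germarium through stage 3, so occupied germaria can look vacant. Those flies need an antibody validated on both species.

But that requires a simulans allele, and both my parents are melanogaster. All the Vasa will be the kind that the monoclonal is routinely used to see. I'll use it as usual, with DAPI, fix for 30 minutes in 3.7% formaldehyde, and report occupied germaria over all germaria scored at each age.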